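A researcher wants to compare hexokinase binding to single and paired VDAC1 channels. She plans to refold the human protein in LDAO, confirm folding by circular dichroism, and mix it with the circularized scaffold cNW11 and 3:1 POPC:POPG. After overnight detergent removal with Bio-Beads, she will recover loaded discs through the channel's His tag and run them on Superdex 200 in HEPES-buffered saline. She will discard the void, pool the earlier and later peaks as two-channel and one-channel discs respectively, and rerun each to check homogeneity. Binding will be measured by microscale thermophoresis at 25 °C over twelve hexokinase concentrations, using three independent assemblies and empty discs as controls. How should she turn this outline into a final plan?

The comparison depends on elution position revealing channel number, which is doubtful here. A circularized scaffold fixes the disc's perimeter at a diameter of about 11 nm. That diameter applies only while the ring is round and full, so I need to consider what must leave when another channel enters. The belt encloses about 9 nm of bilayer, and each barrel is 4 to 5 nm wide. One leaves room for plenty of lipid. Two would displace much of it and could draw the belt into a narrow oval, with little protein protruding to compensate. The paired disc could thus be the more compact particle and emerge second. This is only a possibility, but it would invert her binding comparison in all three assemblies, even if every peak reran cleanly.

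Her final plan should retain the earlier and later peaks as separate, unassigned pools, and establish the number of barrels in each by cryo-EM before any titration. Overall size or mass cannot substitute, because added protein is offset by lost lipid. Once the counts identify predominantly single and paired pools, she can measure hexokinase binding as proposed, with the empty discs as controls.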